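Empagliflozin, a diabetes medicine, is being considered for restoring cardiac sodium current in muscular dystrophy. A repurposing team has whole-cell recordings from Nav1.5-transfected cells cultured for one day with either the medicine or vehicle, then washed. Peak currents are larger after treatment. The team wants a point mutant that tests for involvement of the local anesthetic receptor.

Peak density equals NPi, the product of surface channels per unit capacitance, peak open probability, and unitary current. If washout leaves P and i unchanged, then R = treated density/vehicle density = N(treated)/N(vehicle).

Thus R reflects channel accumulation, whose essential contact need not be the acute-block residue, F1760. Removing the essential contact should give R ≈ 1. Y1767A does so, whereas F1760A may leave an ambiguous partial rise.

Therefore, start with Y1767A, split each transfection for 24-hour treatment, and test whether its R falls below wild type's. Evidence is limited, so check several concentrations.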